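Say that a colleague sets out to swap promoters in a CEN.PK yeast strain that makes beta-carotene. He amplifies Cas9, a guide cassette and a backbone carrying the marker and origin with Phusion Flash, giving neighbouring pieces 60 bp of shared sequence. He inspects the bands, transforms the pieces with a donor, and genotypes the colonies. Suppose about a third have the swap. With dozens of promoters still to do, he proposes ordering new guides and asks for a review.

New guides are premature, because nothing here shows that the unedited colonies contain a whole plasmid. The marker and yeast origin are enough for growth. When yeast assembles CRISPR plasmids, omitted parts can outweigh PCR mutations as a source of unedited colonies, and a Phusion-made Cas9 fragment can assemble poorly. That is reason to check his preparation, as follows.

1. Order primers of about 20 nucleotides matching the extreme ends of each plasmid part, at the outer edges of the overlaps. The primers that made the parts are unsuitable, as they would amplify molecules with no overlaps at all.

2. Purify and dilute each fragment, and re-amplify it. Give each primer pair two controls, a correctly assembled plasmid and a tube without template.

3. Read the controls first. No product from the plasmid, or a product in the blank, means that the test must be fixed.

4. If both the fragment and the plasmid amplify, accept that part. If only the plasmid does, the first thing to try is remaking the plasmid parts with PrimeSTAR GXL and testing again. Its higher listed error rate should not deter him, and he should change the enzyme before spending time on padded primers or a split cassette. The donor can stay with Phusion Flash.

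5. Transform with 50 fmol of each plasmid part and 500–1000 ng of each donor part, using lithium acetate, PEG and 45 minutes at 42 °C.

6. Divide edited colonies by all colonies scored. A crowded plate is no measure of success.

7. If that fraction remains low, run PCR across the plasmid junctions in unedited colonies, since incomplete plasmids arise even from parts that pass.

If the same part keeps turning up absent, he should start by remaking it. If the plasmids are complete, it is time to examine the guide, along with the donor and locus.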